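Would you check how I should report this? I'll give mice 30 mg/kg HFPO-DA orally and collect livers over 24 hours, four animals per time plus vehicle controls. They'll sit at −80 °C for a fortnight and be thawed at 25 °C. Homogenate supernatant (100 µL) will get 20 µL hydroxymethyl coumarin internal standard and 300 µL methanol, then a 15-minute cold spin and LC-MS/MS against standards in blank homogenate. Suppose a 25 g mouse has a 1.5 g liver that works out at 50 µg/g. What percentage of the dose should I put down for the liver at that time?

A 25 g mouse given 30 mg/kg receives 750 µg of HFPO-DA. A 1.5 g liver at 50 µg/g contains 75 µg, provided that concentration already includes the homogenisation and dilution factors.

Loss during storage or thawing would make this too low. However, raising the answer from 10% to even 12% would require about a sixth of the compound to have disappeared. HFPO-DA is essentially unmetabolised and is a non-volatile anion at tissue pH, so a fortnight at −80 °C and a thaw at 25 °C should cost almost nothing. Its known breakdown in aprotic solvents such as DMSO doesn't apply to aqueous methanol. Tube walls might take up nanograms, against micrograms in each aliquot, and standards processed in blank homogenate largely compensate for extraction losses.

Detector saturation is worth a check. A roughly tenfold homogenate would contain 5 µg/mL, giving about 1.2 µg/mL in the 420 µL mixture. That is high for LC-MS/MS, but any over-range sample simply needs dilution with blank homogenate.

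Residual blood also contributes. At roughly 0.05 mL of plasma per gram of liver and a plasma level of 50–100 µg/mL, it would supply 4–8 µg of the 75 µg. That is at most about one percentage point of the dose, and is conventionally included for unperfused tissue.

The figure to report is 75/750, or 10% of the administered dose present in the liver at that time, noting whether the liver was perfused. It describes the amount present at sampling, not cumulative uptake.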